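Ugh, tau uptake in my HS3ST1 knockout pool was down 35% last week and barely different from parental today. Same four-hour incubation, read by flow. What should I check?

My first suspicion is that unedited or in-frame cells are overtaking the pool, although one week is quick and two runs could simply differ through assay variation. I'd check these in order:

1. Check the pool for drift. Sequence the target in current and early cells and compare knockout scores by ICE or TIDE. Antithrombin staining can reveal a positive subpopulation. If it has drifted, thaw an early vial, then sort negative cells or derive clones.

2. Consider the tau. A different aliquot, thaw or sonication can change aggregate size and uptake. Use single-use aliquots from one batch, prepared identically.

3. Match confluence and tau per cell. Both affect uptake, so seed equal numbers and count a spare well.

4. Rule out saturation and surface signal. Four hours can hide a modest difference, so try one hour with a threefold lower dose. Trypsinise before flow and compare medians of live singlets.

First, look at both days' raw histograms. A new bright shoulder in the knockout suggests drift, while a shifted parental peak points to the assay.

Then run early and current pools beside parental cells, with heparin and 4°C controls. If only the early pool shows the drop, it's drift. If neither does, get three independent runs before trusting the 35%, since HS3ST1 loss may have only a modest effect.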